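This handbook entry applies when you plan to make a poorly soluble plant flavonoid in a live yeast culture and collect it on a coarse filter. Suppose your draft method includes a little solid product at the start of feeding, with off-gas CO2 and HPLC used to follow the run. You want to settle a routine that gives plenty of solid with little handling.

Seeding is customary, but in a live culture it can worsen filtration without improving titer. Whether it does so with your yeast needs checking.

1. Harvest seeded and unseeded cultures together, so their ages match.
2. Immediately time equal volumes through identical filters, because storage can impair filtration.
3. Compare total product, subtracting the seeds, so that only new material counts.
4. If both clog, test earlier harvest or another separation, since omitting seeds was insufficient.
5. Keep seeds only if that broth filters well and yields more. Otherwise, or if you cannot compare, omit them and filter fresh.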